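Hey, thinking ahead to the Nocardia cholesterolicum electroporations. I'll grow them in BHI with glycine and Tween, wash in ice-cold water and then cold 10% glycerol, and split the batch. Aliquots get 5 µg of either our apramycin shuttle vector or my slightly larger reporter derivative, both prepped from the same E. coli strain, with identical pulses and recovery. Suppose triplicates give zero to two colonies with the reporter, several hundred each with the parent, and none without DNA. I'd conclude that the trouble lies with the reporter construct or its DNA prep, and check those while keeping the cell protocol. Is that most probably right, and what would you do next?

Could the cells or the pulse be at fault? It seems unlikely. The same batch gives hundreds of colonies with the parent under identical conditions. The empty no-DNA plates argue against spontaneous apramycin resistance. Triplicates make one bad cuvette a poor explanation.

Could size explain it? I doubt it. A slightly larger plasmid means slightly fewer molecules in 5 µg and perhaps somewhat poorer uptake. I would not expect a drop of a hundredfold or more.

What about restriction? Actinomycetes often attack incoming DNA. Both plasmids come from the same E. coli strain, so the methylation system is matched. The insert could still add a recognition site that the parent lacks. But that would be a property of the construct, so it fits your conclusion.

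What else fits? The reporter could be toxic in this host. Cloning could have damaged the Nocardia replicon, which growth in E. coli would not reveal. The prep could also be degraded, salty or less concentrated than it reads. All of these lie with the construct or its DNA.

So is your reading most probably right? Yes, I am quite confident, and I would keep the cell protocol. What would I do next? I would make a fresh reporter prep, compare it with the parent on a gel, and sequence the whole plasmid. Then I would repeat the paired electroporation. If the fresh prep works, the old one was the likely cause. If verified DNA still fails, I would try a version with a minimal change that stops reporter expression. Rescue would point to toxicity. Continued failure would point to restriction or to the insert interfering with replication.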